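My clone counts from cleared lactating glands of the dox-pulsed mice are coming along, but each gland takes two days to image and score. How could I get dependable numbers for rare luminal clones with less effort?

I'd screen each whole gland at low resolution and save detailed imaging for the clones you find. With rare clones, precision depends on how many you count, so imaging a few small fields beautifully is a poor trade.

- Scan with a 4x or 5x objective in the reporter channel plus autofluorescence, starting around 2 to 3 microns per pixel and 10 to 15 micron steps. A light-sheet microscope is faster still if you have access.
- Let software nominate candidates. Thresholding and a size filter in Fiji or Imaris may suffice, with ilastik if milk autofluorescence interferes. Set it to overcall, since rejecting false hits is quick.
- Revisit those coordinates at 20x to confirm luminal identity. Score sizes in bins, such as single cell, part of an alveolus, whole alveolus and several alveoli, and fix a distance rule for merging neighboring patches.
- Validate on two or three glands you have already scored, checking especially for missed small clones. You can start today by downsampling your existing stacks to see how coarse you can go.

If that is still too slow, image every third or fourth tile through the full depth from a random start, covering nipple to distal edge. Count a clone only when its center falls inside a sampled tile, so large clones aren't favored. About 100 clones per group gives 10% counting error and 25 gives 20%, before variation between animals. If a gland holds only a dozen or so, keep screening all of it.

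If you're tracing basal cells with K14-rtTA/TetO-Cre, score a few mice never given dox next, matched for genotype, parity and lactation day. This driver can leak in luminal cells during pregnancy even when virgin glands are clean, which could account for all your rare clones. The rate is uncertain, so measure it and subtract the control mean from the pulsed mean. Only the excess is due to dox, and even that may include luminal cells labeled during the pulse.

Use the same gland from each mouse, usually a fourth, and put the saved time into more mice, since they are your replicates. Report clones per epithelial volume, and standardize lactation day and time since nursing, because milk distension changes the volume.

Flow on the opposite gland is quicker if you only need the labeled fraction, but it loses clone information and recovers lactating alveolar cells poorly.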